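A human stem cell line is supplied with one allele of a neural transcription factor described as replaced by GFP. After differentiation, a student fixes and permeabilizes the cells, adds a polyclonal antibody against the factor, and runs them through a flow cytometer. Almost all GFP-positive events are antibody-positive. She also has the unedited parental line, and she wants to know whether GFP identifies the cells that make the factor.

Sequence the knock-in junction and examine stained cells by confocal microscopy before trusting the double-positive gate.

Question 1. Why is the plot insufficient?

A replacement can leave native codons in frame with GFP. If the antibody recognizes that fragment, one molecule supplies both signals, whether or not the cell makes the intact factor. A conventional cytometer cannot show where the signal lies.

Question 2. How would she detect this?

Antibody staining that is nuclear in parental cells but follows GFP into the cytoplasm in edited cells is a warning. She should amplify from the 5′ untranslated region into GFP, translate the sequence, and compare it with the immunogen. Staining unrelated cells that express either the fusion or plain GFP then tests recognition.

Question 3. What should she do if the fusion stains?

She should repeat the run with a validated antibody against a region absent from the fusion, setting gates that include dim cells. Dividing double-positive events by all GFP-positive events, and then by all antibody-positive events, gives the reporter's specificity and completeness.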